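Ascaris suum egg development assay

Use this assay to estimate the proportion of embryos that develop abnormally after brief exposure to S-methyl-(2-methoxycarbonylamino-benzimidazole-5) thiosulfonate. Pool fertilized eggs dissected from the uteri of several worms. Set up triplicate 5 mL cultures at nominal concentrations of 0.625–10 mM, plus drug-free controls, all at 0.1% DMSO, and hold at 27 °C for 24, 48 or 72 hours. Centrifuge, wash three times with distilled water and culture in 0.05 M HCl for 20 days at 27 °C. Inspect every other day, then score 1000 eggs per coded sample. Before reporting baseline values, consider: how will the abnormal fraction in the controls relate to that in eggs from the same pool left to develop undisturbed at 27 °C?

The controls differ from undisturbed eggs in having spent up to three days in 0.1% DMSO before being spun, washed and transferred to dilute acid. For this handling to raise the baseline, it would have to injure the embryo through its shell. Fertilized Ascaris eggs have a tough chitinous layer and an inner lipid layer that excludes most water-soluble substances, so they tolerate routine centrifugation and distilled water well. DMSO at 0.1% is too dilute to disrupt that barrier, and 0.05 M HCl is an ordinary embryonation medium that suppresses microbial growth. Both sets also share the same egg pool and temperature, and 20 days allows most healthy embryos to form larvae.

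Some eggs in any uterine pool develop abnormally on their own, and these will appear equally in both sets. If that fraction were 5%, for example, counts of 1000 eggs would carry a 95% sampling margin of roughly 1.4 percentage points.

The controls should therefore show essentially the same abnormal fraction as undisturbed eggs, and can be reported as the pool's baseline.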